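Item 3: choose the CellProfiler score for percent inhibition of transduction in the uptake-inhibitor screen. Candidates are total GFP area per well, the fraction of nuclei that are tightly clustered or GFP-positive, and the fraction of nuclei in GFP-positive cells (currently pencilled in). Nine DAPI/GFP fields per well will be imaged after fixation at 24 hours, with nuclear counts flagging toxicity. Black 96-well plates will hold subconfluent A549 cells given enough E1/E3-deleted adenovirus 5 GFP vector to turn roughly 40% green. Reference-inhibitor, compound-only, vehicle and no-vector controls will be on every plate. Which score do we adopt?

Counting tightly clustered nuclei as infected makes sense for a virus that fuses cells or causes them to round up and clump, because the clusters then mark infection that fluorescence might miss. An E1/E3-deleted adenovirus 5 vector is not fusogenic, and A549 cells do not supply E1, so I expect neither spread nor appreciable cytopathic effect at this dose by 24 hours. Clusters here would mostly reflect ordinary epithelial growth or uneven seeding. Including them would add false positives that no uptake inhibitor could remove.

Total GFP area is useful when infected cells merge into patches that cannot be separated. These cells should remain individual and are subconfluent, so that advantage disappears. Area would also vary with cell number and spreading, and compounds that disturb endocytosis often alter the cytoskeleton. A drug that merely shrank cells could look like an inhibitor.

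The fraction of nuclei in GFP-positive cells assumes that each nucleus represents roughly one cell whose transduction can be scored separately, and I see nothing here that breaks that assumption. At about 40% positive, the assay is well short of saturation. Multiple entry events compress the response a little: under a simple Poisson model, halving effective uptake would take 40% to about 23%, which is still easy to see. Nine fields should ordinarily provide ample cells to resolve such a change.

Fluorescent compounds could mask inhibition, but the compound-only wells will expose them. Cell loss is flagged by the nuclear counts, the no-vector wells set the positivity threshold, and the vehicle and reference inhibitor show the working range on each plate. A compound could suppress GFP expression after entry, but that affects every candidate score, and the stated endpoint is inhibition of transduction, so it does not bear on this choice.

We should adopt the score already pencilled in, the fraction of nuclei in GFP-positive cells. Percent inhibition is then 100 times one minus the ratio of the treated fraction to the same plate's vehicle fraction, after subtracting the no-vector background from both.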